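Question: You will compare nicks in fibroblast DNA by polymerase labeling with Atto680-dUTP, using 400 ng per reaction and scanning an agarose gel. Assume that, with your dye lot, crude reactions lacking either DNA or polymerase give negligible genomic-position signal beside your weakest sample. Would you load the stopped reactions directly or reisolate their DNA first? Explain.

Model answer: Sensitivity is no obstacle, since 400 ng lies within this dye's working range of 100–500 ng. The subtler issue is that a band reports the sum of everything detectable at that spot. In spinal cord magnetic resonance spectra, for example, glycine overlaps myo-inositol and can inflate its estimate. Likewise, some Atto680-dUTP lots contain fluorescent impurities that run with genomic DNA and exaggerate incorporation unless removed on a P30 spin column.

Such impurities would show up without DNA, however, and material sticking to DNA would show up without polymerase. Both controls are negligible for this lot even when crude, so purification would cost time and DNA for no gain. I would load directly and quantify as usual.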